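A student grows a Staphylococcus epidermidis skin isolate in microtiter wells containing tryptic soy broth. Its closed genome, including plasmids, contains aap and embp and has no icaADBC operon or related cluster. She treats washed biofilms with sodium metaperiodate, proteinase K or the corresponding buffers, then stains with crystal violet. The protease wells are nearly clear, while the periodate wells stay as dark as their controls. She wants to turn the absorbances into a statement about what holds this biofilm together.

Start with what produces a reading. Absorbance is a background, B, plus a signal roughly proportional to the attached biomass, M:

A(control) = B + kM

If a reagent detaches a fraction f, then:

A(treated) = B + kM(1 − f)

Subtracting the background and dividing cancels both k and M:

Percentage removal = 100 × [1 − (A(treated) − B)/(A(control) − B)]

Removal is large only if the target holds the biofilm together and the reagent breaks it. Low removal can therefore mean either a dispensable target or an ineffective attack.

That ambiguity matters in strains able to make poly-N-acetylglucosamine (PNAG). Periodate can leave a PNAG-dependent biofilm attached, probably because it opens sugar rings without cutting the backbone. Protease sensitivity does not settle the matter, since a matrix can need both components. Some labs see this resistance and others do not, so check such strains by running the PNAG-cleaving enzyme dispersin B beside periodate.

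This isolate, however, lacks the genes for making PNAG. There is no PNAG for periodate to miss, and the usual analysis applies.

1. Subtract the absorbance of stained, cell-free wells from every reading.
2. Confirm that the buffer controls lie well above background, because the ratio becomes unstable as its denominator approaches zero.
3. Calculate removal for each reagent against its own buffer, which accounts for losses caused by soaking and washing.
4. Compare each removal value with the variation among replicates.
5. If protease removal clearly exceeds that variation, as the nearly clear wells suggest, record the biofilm as protein-dependent and PNAG-independent in this medium.

The protease result establishes the role of protein, and the genome excludes PNAG. The student needs no additional enzyme to report this conclusion, although these data do not identify which protein is responsible.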